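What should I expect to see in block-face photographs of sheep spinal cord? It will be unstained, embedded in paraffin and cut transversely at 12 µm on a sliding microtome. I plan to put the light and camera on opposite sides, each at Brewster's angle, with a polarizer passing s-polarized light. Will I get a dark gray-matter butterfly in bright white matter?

Don't count on it. You are predicting appearance from the bulk material while collecting chiefly a surface reflection, which tends to report how something was cut or polished.

In brain blocks, that arrangement produces bold knife lines and weak anatomy, probably because the shine of the wax buries the tissue signal. I'd suspect a faint, striped butterfly, easily mistaken for bad preservation, although cord needs checking for itself.

Photograph one face as planned, then repeat with the light lifted a few degrees and aimed downward, keeping the polarizer and camera unchanged. Try several offsets. If cord follows brain, the butterfly should strengthen, until too large an offset lets deeper tissue show. Stop short of that, even with stripes remaining. Recognize gray matter by its shape, because it could be either lighter or darker, and may switch as you move the light.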